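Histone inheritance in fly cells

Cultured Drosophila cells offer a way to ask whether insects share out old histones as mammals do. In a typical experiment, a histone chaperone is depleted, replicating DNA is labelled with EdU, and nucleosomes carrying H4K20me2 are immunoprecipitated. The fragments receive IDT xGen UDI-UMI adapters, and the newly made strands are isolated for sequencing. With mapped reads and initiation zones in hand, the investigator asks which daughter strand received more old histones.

A hasty analysis would name the wrong daughter. These adapters reportedly read out the complement of the nascent strand, so the usual partition score exchanges leading and lagging. Multiply it by −1 to obtain (R − F)/(R + F), where F and R are the forward and reverse read 1 signals. Positive values to the right of initiation zones then indicate leading-strand bias. Because the inversion rests only on a methods note, process a known control identically. H4K20me2 from MCM2-2A mouse cells must come out favouring the leading strand.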